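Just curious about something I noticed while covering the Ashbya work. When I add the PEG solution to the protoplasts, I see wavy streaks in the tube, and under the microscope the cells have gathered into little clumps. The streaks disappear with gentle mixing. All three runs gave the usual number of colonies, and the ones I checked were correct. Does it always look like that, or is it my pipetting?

Yes, it normally looks like that, and your pipetting is fine. The wavy streaks appear because the dense, viscous PEG solution has a different refractive index from the protoplast buffer, so light bends where they meet. They vanish once the liquids are mixed, which makes them a handy sign of when to stop.

The clumps are expected too. PEG draws water away from the membrane surfaces and, helped by the calcium in the buffer, makes protoplasts stick together. The same conditions promote DNA uptake, so there's no need to break the clumps apart, and vigorous pipetting would only burst cells.

With the usual colony numbers in all three runs and correct transformants, I'd carry on mixing gently just as you are.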